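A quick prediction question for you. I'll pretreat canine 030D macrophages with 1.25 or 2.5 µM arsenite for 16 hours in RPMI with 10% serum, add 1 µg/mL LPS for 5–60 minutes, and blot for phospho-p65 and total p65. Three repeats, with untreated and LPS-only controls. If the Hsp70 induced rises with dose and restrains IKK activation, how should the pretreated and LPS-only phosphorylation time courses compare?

Your signal begins with p65 held in the cytoplasm by IκB. LPS activates IKK through TLR4, and IKK both marks IκB for destruction and phosphorylates p65, notably at serine 536, which I assume your antibody detects. If Hsp70 restrains IKK, less p65 enters that phosphorylated pool.

Arsenite could also shrink the pool by killing cells or depleting their energy. To explain a clear fall, though, it would have to impair much of the population that you harvest. At 1.25–2.5 µM for 16 hours in serum, a mild stress response is more likely than widespread injury. Detached cells are mostly left behind, and dividing by total p65 corrects for lost material, although not for sick survivors. A viability or ATP reading at 2.5 µM would cover that. Arsenite can also inhibit IKK directly, generally at higher concentrations, which would push in the same direction and matters mainly for attributing the effect to Hsp70.

Once phosphorylated, p65 can move into the nucleus or lose its phosphate. A gentle lysis that discards nuclei would leave some signal behind, but ordinary whole-cell lysis with phosphatase inhibitors retains it. Dephosphorylation inside the cell, as IKK activity subsides, is part of the time course that you want to see.

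On your premise, LPS alone should give a rapid rise in phospho-p65 relative to total p65, visible by about 5–15 minutes, probably peaking around 15–30 minutes and levelling off or declining by 60. The pretreated curves should be lower and perhaps slower to rise, with 2.5 µM suppressed more than 1.25 µM and the clearest separation near the peak. Total p65 should stay roughly constant, and I would expect partial suppression, with the response still above the untreated baseline.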